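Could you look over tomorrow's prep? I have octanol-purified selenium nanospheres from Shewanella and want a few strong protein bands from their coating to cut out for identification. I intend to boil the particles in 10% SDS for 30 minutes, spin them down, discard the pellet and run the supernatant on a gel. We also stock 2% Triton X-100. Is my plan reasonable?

Yes. Detergent choice needs checking when the particles must stay dispersed afterwards: Triton can clump them more while removing less cap, and labs differ on whether SDS preserves their size. You are discarding the particles, so their aggregation has no bearing on your identifications, and SDS releases the protein you want.

Boil as planned and centrifuge at 16,000 g for 20 minutes at room temperature. Dilute the supernatant into reducing sample buffer to give about 2% SDS overall. Run the gel, stain with Coomassie and cut out your bands.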